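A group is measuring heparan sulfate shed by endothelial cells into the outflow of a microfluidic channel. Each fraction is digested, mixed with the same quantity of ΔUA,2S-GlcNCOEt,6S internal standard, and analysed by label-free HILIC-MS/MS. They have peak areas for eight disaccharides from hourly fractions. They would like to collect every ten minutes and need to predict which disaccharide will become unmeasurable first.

Inject the internal standard alone, in replicate, and read every analyte's transitions, especially those of its near twin, ΔUA,2S-GlcNAc,6S. The reason follows from area = kx + bq, where x is analyte amount, q is spike amount, and k and b are their responses in that channel. Shorter collections shrink kx while bq stays fixed, so background dominates below x = bq/k. The near twin can therefore fail before the fragile trisulfated disaccharide, perhaps at tenfold higher amounts, though that figure is poorly established. If blank area scales with q, reduce the spike as far as precision permits.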